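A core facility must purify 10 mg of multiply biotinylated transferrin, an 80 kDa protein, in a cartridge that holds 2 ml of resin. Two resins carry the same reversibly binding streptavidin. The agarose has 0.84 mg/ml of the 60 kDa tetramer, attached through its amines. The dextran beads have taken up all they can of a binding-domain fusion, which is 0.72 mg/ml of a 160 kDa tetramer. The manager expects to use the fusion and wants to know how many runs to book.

The number of runs follows from capacity, which we can derive by counting molecules.

A protein assay reports the mass on the beads, but binding depends on the number of ligands. Part of a fusion's mass is anchor and linker, so divide by the whole assembled mass:

Density in nmol/ml = 1,000 × ligand in mg/ml ÷ ligand mass in kDa.

The agarose carries 14 nmol/ml and the dextran only 4.5. Their similar masses conceal a threefold gap, and the saturated dextran can take no more.

Next, count the targets held by each ligand. A tetramer has four pockets, but a bulky target probably obstructs its neighbour, leaving two usable sites. Random coupling blocks or damages some, so start with an efficiency of 0.5, against 0.75 for oriented anchoring. That gives 1.0 and 1.5 targets per tetramer.

Multiplying these counts and converting back to mass gives:

Capacity in mg/ml = density × usable sites × efficiency × target kDa ÷ 1,000.

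The estimates are 1.12 mg/ml for agarose and 0.54 mg/ml for dextran. Choosing by orientation fails because a 1.5-fold gain per molecule cannot repay having a third as many molecules.

Finally, leave a loading margin and round upwards:

Runs = total target ÷ (0.8 × capacity × bed volume).

The agarose takes about 1.8 mg per run and needs six runs. The fusion takes about 0.86 mg and needs twelve, or about twice that if run half saturated so that detached ligand can rebind.

Provisionally book six runs on agarose. The efficiencies are thinly supported and may differ for transferrin, so first overload one cartridge, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate too, and revise the booking if binding or recovery falls short.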